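In a plate-reader assay of the enzyme AKR1C3 reducing the steroid etiocholanolone, some enzyme-free blanks lose NADPH fluorescence faster than the reactions themselves, particularly at high concentrations of the inhibitor indomethacin. The usual approach of following NADPH consumption and subtracting blanks gives activities below zero, others far above 100%, and no half-maximal inhibitory concentration (IC50). Without inhibitor, the same assay yields a Michaelis constant (Km), so obtaining a Km does not validate it for inhibition.

The cause isn't established. Slow turnover and indomethacin's dimming of fluorescence are possible explanations, although steady, equal dimming alone cannot make blanks outrun reactions. Alternatively, protein-free blanks may drift differently from wells containing enzyme.

Whether other NADH or NADPH inhibition assays fail this way isn't established. Check those with small slopes, even if the inhibitor does not dim fluorescence, and faster ones whose inhibitors absorb near 340 nm, react to light or dissolve poorly.

On one plate, record replicate traces with and without enzyme at zero, middle and top inhibitor doses, using your planned substrate concentration. If blanks are equally bright across doses and their drift and scatter are small beside the uninhibited rate, keep fluorescence. If there is only steady dimming, try calibrating NADPH at each dose and verify a few wells by measuring product. If blank drift swamps or outruns the reaction, measure product, because rescaling cannot repair a negative rate.

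For AKR1C3 with etiocholanolone and indomethacin, use gas chromatography–mass spectrometry (GC-MS). On a quadrupole time-of-flight instrument, it finds no product in blanks and gives an IC50 near 5 µM from incubations where fluorescence gives none.

1. Incubate 1.03 µM enzyme, 12 µM NADPH, 7 µM etiocholanolone and 0.1–100 µM indomethacin in 0.1 M phosphate-buffered saline (PBS) at 37 °C. Include blanks and solvent-matched uninhibited controls.
2. Stop at 1000 seconds with 200 µL cold acetonitrile. Check beforehand that product accumulates linearly that long, and otherwise stop earlier.
3. Add 10 µL of 0.1 g/L methyltestosterone as internal standard, centrifuge, and extract the supernatant with 1 mL PBS and 5 mL tert-butyl methyl ether.
4. Dry the ether extract and derivatise for 30 minutes at 75 °C in 50 µL of the silylating mixture MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w).
5. Quantify the product, 5β-androstane-3α,17β-diol, against standards, and fit percent activity against log inhibitor concentration.

Assays that already measure separated product avoid fluorescence slopes but still need blanks. Keep fluorescence for confirming uninhibited activity or estimating a rough Km, which here runs about 40% below the GC-MS value. For an IC50, run the blank check first and switch to product measurement if it fails.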